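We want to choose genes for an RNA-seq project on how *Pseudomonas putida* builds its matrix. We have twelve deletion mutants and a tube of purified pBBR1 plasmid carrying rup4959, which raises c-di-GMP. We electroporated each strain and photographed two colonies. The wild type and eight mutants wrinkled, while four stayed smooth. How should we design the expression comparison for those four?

First establish that those four belong in it. Wrinkling here requires both a working cyclase and a chromosome able to respond, so smoothness can mean that either failed. Selection demands only resistance, and colony PCR detects only a short fragment. Neither establishes cyclase activity.

Electroporation has reportedly rearranged pBBR1 plasmids carrying rup4959, whereas conjugation did not. This is one laboratory's observation, with no known frequency, but it means your shortlist could include irrelevant genes. To isolate the chromosome's contribution, you must therefore check and replace the plasmid.

1. Recover it from each smooth strain and compare it with the original by digestion or whole-plasmid sequencing.
2. Grow the strains without selection, find sensitive colonies, and confirm plasmid loss by extraction.
3. Reintroduce the original by triparental mating with an *E. coli* donor and a pRK600 helper, including wild-type and empty-vector controls.
4. Streak at least 50 exconjugants each and score them under a stereomicroscope after 48 hours at 30°C. Two colonies can miss a mixture.

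Uniformly restored wrinkling suggests a faulty earlier plasmid. Spend the RNA-seq budget on mutants that stay smooth and are rescued by complementation.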